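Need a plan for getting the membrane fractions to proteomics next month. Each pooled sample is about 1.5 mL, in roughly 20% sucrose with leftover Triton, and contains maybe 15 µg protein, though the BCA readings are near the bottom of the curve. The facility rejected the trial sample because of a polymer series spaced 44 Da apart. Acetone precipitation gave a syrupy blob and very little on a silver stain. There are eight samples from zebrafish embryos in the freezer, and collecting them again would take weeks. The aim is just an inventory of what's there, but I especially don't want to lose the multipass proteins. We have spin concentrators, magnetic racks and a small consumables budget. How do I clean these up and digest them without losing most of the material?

I'd use SP3 magnetic bead cleanup with on-bead digestion, which removes sucrose and detergent without needing to redissolve a pellet. The 44 Da series is almost certainly Triton, and the syrup was sucrose. Skip the spin concentrators, which retain Triton micelles and adsorb scarce protein.

1. Rehearse on 15 µg of spare membrane protein in the same buffer, alongside a blank, and have the facility check it before you thaw anything. Your BCA estimate is shaky, so try 5 µg too.
2. Add SDS to 1% and HEPES, pH 8, to 50 mM. Reduce with 5 mM TCEP for 30 minutes at 37°C, then alkylate with 15 mM iodoacetamide for 30 minutes in the dark. Don't boil, because multipass proteins aggregate.
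3. In a 5 mL low-bind tube, add about 0.75 mg of washed carboxylate beads, a generous amount because the sample is dilute. Add ethanol to 60% and mix for 15 minutes. Avoid acetonitrile here, as it can separate from sugary solutions.
4. Collect the beads in portions in one 2 mL tube, allowing extra magnet time for the viscosity. Keep the supernatant until recovery is confirmed.
5. Wash four or five times with 1 mL of 80% ethanol, moving to a fresh tube for the last wash to leave residual Triton behind. Don't overdry.
6. Digest overnight at 37°C with shaking in 100 µL of 50 mM ammonium bicarbonate containing 0.5% sodium deoxycholate and 0.4 µg trypsin/Lys-C. The deoxycholate improves membrane protein digestion.
7. Collect the digest and a bead rinse, add an equal volume of ethyl acetate, acidify to 0.5% TFA, vortex and spin. Discard the upper layer, repeat the extraction twice, dry and desalt on C18.

If recovery is poor, dilute fivefold in cold buffer, pellet the membranes at 100,000 g or more for an hour, and start SP3 in 50 µL. If polymer persists, run that pellet 1 cm into an SDS gel for in-gel digestion, accepting fewer hydrophobic peptides.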